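A tube of "reporter-negative" fibroblasts, sorted soon after a mouse heart attack, can contain many activated cells. The fluorescent reporter probably trails the activation protein that it represents. It performs well on later days, so it has to be checked at the actual harvest time.

In young mouse cortex, a small tracer injection labels one birth cohort of neurons projecting to lower brain regions, but almost none of the earliest cohort. Those are easily misclassified. In each case, success on one day or in one subgroup conceals a gap elsewhere.

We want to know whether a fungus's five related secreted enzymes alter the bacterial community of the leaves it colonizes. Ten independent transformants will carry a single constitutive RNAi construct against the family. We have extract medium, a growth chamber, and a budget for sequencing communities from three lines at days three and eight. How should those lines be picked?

The comparison relies on a whole group being suppressed throughout a particular setting. Where suppression is patchy, the remainder preserves function and the groups look alike. Each gene is a cohort that might be missed, and the leaf is the occasion that needs checking. Unchanged bacteria could wrongly suggest that the enzymes have no influence. Unlike a slow reporter, this gap cannot be assumed to close with waiting.

Knockdown varies with growth conditions, and genes silenced in extract can escape or exceed wild type in leaves, possibly through cross-regulation within the family.

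1. Inoculate leaves with all candidates, wild type and empty vector, in at least three biological replicates.
2. Harvest on days three and eight.
3. Assay every target and untargeted paralog, using primers outside the construct's fragments.
4. Normalize to fungal references, then to same-day wild type.
5. Pick lines gene by gene. If all share an escaping target, redesign or restrict the claim.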